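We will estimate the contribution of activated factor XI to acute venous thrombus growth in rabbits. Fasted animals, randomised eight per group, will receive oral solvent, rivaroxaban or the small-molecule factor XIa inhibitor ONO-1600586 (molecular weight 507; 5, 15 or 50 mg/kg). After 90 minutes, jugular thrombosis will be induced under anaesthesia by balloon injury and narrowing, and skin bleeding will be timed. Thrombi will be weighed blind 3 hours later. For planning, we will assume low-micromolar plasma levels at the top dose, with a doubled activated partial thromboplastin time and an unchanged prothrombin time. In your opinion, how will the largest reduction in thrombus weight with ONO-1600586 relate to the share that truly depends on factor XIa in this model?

The informative detail is the doubled activated partial thromboplastin time with an unchanged prothrombin time. Small-molecule protease inhibitors can hit related enzymes at micromolar levels, but enough thrombin or factor Xa inhibition to shrink thrombi substantially should also tend to prolong the prothrombin time. The rivaroxaban arm provides a useful benchmark for that. Plasmin inhibition would preserve thrombus, so it could not create a false benefit, and nothing here suggests it is occurring. Any effect on kallikrein or factor XIIa would act largely through factor XI activation anyway. Off-target activity is therefore unlikely to change the interpretation.

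The largest reduction relative to solvent should be a reasonable estimate of the factor XIa-dependent share of thrombus weight at three hours in this model. Randomisation and blind weighing support that reading, and the three doses show how close inhibition is to its ceiling. If 15 and 50 mg/kg give similar reductions, take that plateau as the estimate, with its confidence interval. If the effect is still increasing, report the top-dose reduction as a lower bound.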